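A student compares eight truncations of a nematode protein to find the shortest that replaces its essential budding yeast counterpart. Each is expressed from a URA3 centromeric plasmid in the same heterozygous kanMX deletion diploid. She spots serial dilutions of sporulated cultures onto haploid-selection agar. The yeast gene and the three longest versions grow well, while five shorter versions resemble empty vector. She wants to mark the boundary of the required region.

1. Can she draw the boundary yet?

No. This selection may overlook about one real rescue in three. Partial rescue can vanish, and even native genes sometimes score negative.

2. What should she do?

She should dissect all five with both controls, allowing a week on nonselective agar and collecting about fifteen plasmid-bearing wild-type spores each. Comparing tetrads with spots also checks the miss rate, which is uncertain and inconsistent across labs.

3. Do tiny third colonies count?

Yes, provided they recur, resist G418, grow without uracil, and cannot grow on 5-FOA.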